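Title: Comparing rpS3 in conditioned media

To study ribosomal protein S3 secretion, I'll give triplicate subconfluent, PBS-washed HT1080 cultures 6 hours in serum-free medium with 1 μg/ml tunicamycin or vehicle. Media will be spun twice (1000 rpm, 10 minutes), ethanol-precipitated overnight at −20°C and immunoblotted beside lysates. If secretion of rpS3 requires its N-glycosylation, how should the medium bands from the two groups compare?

Let's start with what tunicamycin does. It blocks synthesis of the precursor for N-glycans, so new proteins go without them while existing glycoproteins keep theirs. If rpS3 needs a glycan to leave, export should fall as the previously glycosylated pool drains.

Could that pool hide the effect? Ribosomal rpS3 is long-lived, but what matters here is the fraction awaiting export. We have washed away earlier secretions, and secretory transit typically takes roughly an hour or two. The reserve would have to last most of our six hours to erase the difference, so a residual band is more likely.

We should also consider leakage, because these gentle spins won't remove ribosomes released by dead cells. Six hours at this dose is unlikely to kill many subconfluent cells, but rpS3 is abundant, so reprobing for another ribosomal protein is a worthwhile check.

With medium loaded by equal cell equivalents, we therefore expect a clearly weaker rpS3 band from tunicamycin-treated cultures than from vehicle controls, though it need not vanish. Lysate bands should stay similar, since any retained protein adds little to the large ribosomal pool. That would fit the hypothesis, although the required glycan could also belong to a protein that helps export rpS3.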